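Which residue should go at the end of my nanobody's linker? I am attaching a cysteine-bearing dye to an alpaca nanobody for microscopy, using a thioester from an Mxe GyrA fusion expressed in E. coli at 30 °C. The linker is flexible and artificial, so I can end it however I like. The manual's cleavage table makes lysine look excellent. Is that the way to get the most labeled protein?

Try glycine first, despite its reputation. At your temperature, Lys, Arg or Gln can cost you approaching half the fusion through hydrolysis inside the bacteria, and that material cannot react with your dye. Gly generally keeps this below roughly a tenth. It still releases well if you use 200 mM MESNA in well-buffered HEPES, pH 7.4, for at least 12 hours at room temperature. Experience varies between labs, so test a small culture: look for free intein on a thiol-free harvest gel and for uncleaved fusion on the beads afterward.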